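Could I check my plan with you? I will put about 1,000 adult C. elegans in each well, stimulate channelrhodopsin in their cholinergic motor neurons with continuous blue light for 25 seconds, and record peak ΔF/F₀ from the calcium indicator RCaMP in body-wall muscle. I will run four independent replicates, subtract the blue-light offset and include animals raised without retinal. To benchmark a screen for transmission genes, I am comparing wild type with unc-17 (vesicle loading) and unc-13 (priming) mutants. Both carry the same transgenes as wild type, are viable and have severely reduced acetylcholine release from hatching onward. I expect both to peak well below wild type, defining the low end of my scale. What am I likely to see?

The measured quantity is muscle calcium relative to its resting level. It reports acetylcholine release only if the muscle responds equally in each strain, the baseline is comparable and the response is not saturated. Those conditions are most plausible when release is reduced acutely and read over milliseconds, so each needs checking for lifelong mutants stimulated for 25 seconds.

The optical concerns are largely covered. Offset subtraction and animals raised without retinal account for blue-light artefacts and responses independent of channelrhodopsin. Shared transgenes make the strains comparable in construction, and 1,000 animals per well average out individual variation. None of these measures equalises the muscle's response to transmitter.

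Both mutants have had weak cholinergic input since hatching. Chronically underdriven muscle tends to compensate by becoming more responsive, through receptor sensitivity or downstream excitability. Both are also viable, so some release remains, since complete loss of either function is essentially lethal. That residual release therefore probably acts on sensitised muscle.

The stimulus then favours the mutants. A brief pulse would expose their small initial release, but 25 seconds of depolarisation lets weak input sustain muscle firing and accumulate calcium. Wild-type synapses depress over the same period, while muscle calcium and the indicator approach a ceiling. Cholinergic neurons also excite GABAergic neurons that inhibit muscle, and this brake should be weaker in the mutants.

Finally, reduced tonic input may lower resting calcium and hence F₀, which would enlarge ΔF/F₀ for the same absolute rise. A sufficiently severe allele could still give a small response, but all these effects work against the expected deficit, and replication cannot remove them.

The likely result is therefore that both mutants give substantial peaks, near wild type or even above it, possibly with a slower rise. Their exact positions remain to be measured, and they should not be assumed to define the low end. Before fixing the scale, run the three strains as a pilot, using the no-retinal wells as the floor and comparing raw F₀ and the full time course alongside the peak. Then score the screen on whichever feature separates the mutants from wild type, allowing hits in either direction.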